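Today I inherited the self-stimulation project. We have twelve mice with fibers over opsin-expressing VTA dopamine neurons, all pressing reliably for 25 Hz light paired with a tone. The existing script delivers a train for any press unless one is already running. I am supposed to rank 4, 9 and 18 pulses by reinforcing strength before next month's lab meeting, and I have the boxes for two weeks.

If I only change the pulse count, I could end up measuring top pressing speed three times. Even a weak train can keep a mouse going when the next is instantly available. I need about 1 s of dead time after train offset to see which trains hold the behavior across a break.

I'll drop the tone, since it could maintain pressing. Each session gets one train and five 10-minute blocks, with dead times of 0, 1, 3, 10 and 0 s. I'll log unrewarded presses during light and dead time separately, square-root each block's last five minutes of presses, and test train by dead time within animals.

The first days go to piloting, because 1 s is thinly supported and other labs' experience is mixed. Three seconds can be too long for mice, though rats can cope with twenty. If everything stays high I'll add time, and if everything crashes I'll subtract some. I'll also try ratios of 5–10, remembering that their support comes from frequency differences in rats and that my mice might simply quit.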